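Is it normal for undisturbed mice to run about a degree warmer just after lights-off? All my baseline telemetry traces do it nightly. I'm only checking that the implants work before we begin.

Yes, that's normal. Mice become active and start feeding at lights-off, and core temperature typically rises by 1 to 2°C, from around 36 to 36.5°C by day to 37 to 38°C at night. Seeing it nightly in every trace is good evidence that the implants are tracking real physiology.

To finish your check:

1. Confirm that daytime values are plausible and that no implant sits consistently far from the rest.
2. Look for long dropouts, flat lines or impossible jumps. Brief rises after cage changes or handling are expected.

If those look fine and the mice have recovered from surgery, go ahead. Keep two or three undisturbed days as each animal's baseline, and compare later readings with the same clock time so the nightly rise isn't mistaken for a treatment effect.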